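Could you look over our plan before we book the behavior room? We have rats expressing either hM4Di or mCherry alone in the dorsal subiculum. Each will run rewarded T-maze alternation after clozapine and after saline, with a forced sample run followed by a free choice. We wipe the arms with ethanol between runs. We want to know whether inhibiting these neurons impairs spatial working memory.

Add a rotated condition now. Wiped arms still look and feel different, so impaired rats can compensate and score normally.

Use a cross maze with north blocked. Between sample and choice, turn it unpredictably by 90° or 180° in either direction, then block the new north arm. Always start from the room's south and reward the room location opposite the sample. After standard training, give at least four drug-free rotation sessions. Test both versions at matched delays, examining the virus-by-drug interaction in each. Normal standard scores alone cannot establish that memory is spared.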